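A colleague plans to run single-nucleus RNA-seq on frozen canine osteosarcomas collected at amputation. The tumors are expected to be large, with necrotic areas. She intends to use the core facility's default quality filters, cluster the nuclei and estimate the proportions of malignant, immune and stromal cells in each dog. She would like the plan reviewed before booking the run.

The default that needs checking is the mitochondrial limit, usually about 5% for nuclei. In frozen anaplastic thyroid carcinoma, that limit can exclude most of a sample, including probable tumor cells. Whether canine osteosarcoma behaves similarly is an open question, but such a loss would distort every proportion she reports.

She should process each sample with both 5% and 50% limits, holding ambient correction, doublet removal and other thresholds constant. She should then compare the additional nuclei with the rest for genes detected, intronic reads, lineage markers and inferred copy number. Profiles poor in genes and introns that also lack a lineage are debris, even in a necrotic tumor. This comparison reveals what filtering costs, though it cannot tell her whether necrosis produced the signal.

If 5% removes many sound nuclei or changes the malignant fraction, she should relax it and present both results. Otherwise she should keep the default and check tumor content against histology, because neither run sees nuclei above 50% or those lost during isolation.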